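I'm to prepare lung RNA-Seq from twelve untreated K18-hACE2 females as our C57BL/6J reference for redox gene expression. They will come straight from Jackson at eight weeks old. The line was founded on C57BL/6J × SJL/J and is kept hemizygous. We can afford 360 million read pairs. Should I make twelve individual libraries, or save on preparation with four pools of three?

Pooling treats these mice as interchangeable because they share a strain name, yet the line began with two strains. A name summarises breeding. Alleles from another ancestor can survive that breeding, and nobody sees them unless the locus is examined.

For a redox reference, the locus I care about is Nnt. C57BL/6J has a loss-of-function deletion there, while SJL/J has the intact gene. I could therefore file carriers as NNT-deficient, and every later comparison would inherit the error. If a pool showed intact transcript, I couldn't tell whether one mouse or all three had supplied it.

Buying direct doesn't protect me. Jackson-derived K18-hACE2 mice can carry intact Nnt throughout a cohort, probably as a legacy of the founding cross. So I'll make twelve libraries and genotype each mouse before assigning its background.

Gene-level counts won't help, since the deleted allele is still transcribed. I'll search the raw reads for exact 31-base matches to retained exon 2 and to exon 9, first confirming that my exon 9 lies within the deletion. Clear support for both means an intact allele. Ample exon 2 without exon 9 indicates homozygous deletion, and few reads for both means unknown. I'll keep an ear punch from every mouse to settle zygosity and borderline calls by PCR.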